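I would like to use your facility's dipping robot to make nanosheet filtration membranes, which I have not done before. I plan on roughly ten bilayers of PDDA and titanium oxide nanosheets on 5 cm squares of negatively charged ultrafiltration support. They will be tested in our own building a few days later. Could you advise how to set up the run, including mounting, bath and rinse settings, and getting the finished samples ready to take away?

I would run ten cycles of PDDA, rinse, nanosheets, rinse, starting with PDDA because your support is negative. Bring spare squares, including an uncoated control, and soak them overnight in deionised water to remove preservative.

Clamp each wet square, skin side out, against a plastic plate with a gasketed frame to keep the back uncoated. Hang them vertically, and check clearance and immersion depth with a water-only cycle.

Start with PDDA at 2 g/L and nanosheets at 0.08 g/L, both near pH 9 to keep the titania dispersed. Use 10 minute dips, three 1 minute water rinses after each, and withdrawal at about 1 mm/s. Allow five hours. Give each material its own rinse beakers and refresh them every few cycles, since PDDA carryover flocculates the sheets. If coverage proves poor, try 20 minute dips.

Finish with a thorough rinse, and carry the squares flat and face up in individual sealed dishes on damp filter paper. Keep them refrigerated and dark, because titania degrades PDDA under UV. Fresh films can lift during prolonged soaking, while full drying can collapse the support's pores.

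Before the main batch, soak a trial square overnight in your test solution. If it peels, try briefly air drying the coating, then check that water still passes. Notch one corner to identify the coated side, as the film is nearly invisible.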